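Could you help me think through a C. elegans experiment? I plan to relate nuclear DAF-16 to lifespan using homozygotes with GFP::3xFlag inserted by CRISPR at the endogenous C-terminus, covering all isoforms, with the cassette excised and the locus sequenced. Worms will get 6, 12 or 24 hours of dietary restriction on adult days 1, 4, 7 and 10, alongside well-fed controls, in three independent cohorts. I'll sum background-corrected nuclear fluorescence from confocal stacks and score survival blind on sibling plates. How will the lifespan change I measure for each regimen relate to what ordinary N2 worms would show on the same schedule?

The tag adds roughly 30 kDa to a protein of roughly 55 to 60 kDa, so it could conceivably weaken DAF-16's regulation of its targets. However, it sits at the C-terminus, away from the forkhead DNA-binding domain, and C-terminal GFP fusions of DAF-16 generally retain nuclear shuttling and support longevity. The endogenous insertion also preserves the promoters and copy number, avoiding the overexpression of multicopy arrays. As a rough illustration, if restriction extended an 18-day lifespan by 20%, a tag that removed a tenth of that benefit would cost about 0.4 days, below the usual day or two of variation between cohorts. A misleading result would require losing a third to a half of the response, which is unlikely for this construct.

The schedule delivers one, two or four days of restriction in total, with 66, 60 or 48 hours of refeeding between bouts. DAF-16 relocates over minutes to hours, and GFP matures in roughly an hour or less, with existing protein already fluorescent. Neither process is slow enough to distort these intervals. The benefit might plateau with longer bouts, and early fasting can cause internal hatching, but N2 would experience both as well. Survival is scored on sibling plates, so imaging stress does not enter it.

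The lifespan change for each regimen, relative to the strain's own fed controls, should therefore closely match that of N2 in direction and approximate size, within ordinary cohort variation. An N2 comparison under fed and 24-hour conditions would document this, but no correction for the tag is expected.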